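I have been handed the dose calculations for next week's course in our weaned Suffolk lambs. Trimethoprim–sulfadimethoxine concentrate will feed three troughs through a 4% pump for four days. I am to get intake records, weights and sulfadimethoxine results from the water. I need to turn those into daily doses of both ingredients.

Scaling by the label could put my trimethoprim dose over tenfold too high. In at least one system, most of it can go missing while sulfadimethoxine looks fine. Precipitation is likely, though I can't exclude binding to pipes or biofilm. I need both assayed at the troughs, before each renewal and 1, 4, 8 and 12 hours on. Each dose is then measured concentration times intake over weight. Since weaned lambs get little oral trimethoprim into their blood anyway, I'll propose sulfadimethoxine alone, and book both assays if we keep the combination.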